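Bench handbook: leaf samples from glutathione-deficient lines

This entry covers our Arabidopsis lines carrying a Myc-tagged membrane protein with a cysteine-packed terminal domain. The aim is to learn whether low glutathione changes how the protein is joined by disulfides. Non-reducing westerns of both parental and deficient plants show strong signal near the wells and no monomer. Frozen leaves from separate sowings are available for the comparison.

1. Extract without reductant in 100 mM N-ethylmaleimide to limit new disulfides.
2. Titrate β-mercaptoethanol, provisionally at 0, 1, 4, 10 and 30%. All-oligomer lanes conceal how firmly subunits are linked, and standard doses may reduce this protein incompletely.
3. Match protein concentration, heating and timing, because each affects subunit release.
4. Blot the genotypes together at each dose, keeping the wells to capture large species.
5. Compare oligomer/(monomer + dimer + oligomer) where the parent shows a mixture, since either extreme hides differences in resistance to reductant.
6. Repeat that dose across sowings to check reproducibility.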